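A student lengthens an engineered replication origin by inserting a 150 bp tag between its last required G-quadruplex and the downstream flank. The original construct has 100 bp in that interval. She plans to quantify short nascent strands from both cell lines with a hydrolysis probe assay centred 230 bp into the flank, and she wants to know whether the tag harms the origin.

Why might a harmless tag look damaging?

It pushes the amplicon from 330 to 480 bp beyond the motif. Nascent strand signal is peaked, so position alone could lower the reading.

Where should she measure?

She should match motif-to-midpoint distances within about 20 bp. Subtracting the interval from the target distance gives 330 − 250 = 80 bp into the tagged construct's flank. Both assays need calibrating on genomic DNA.

Could she apply a correction instead?

No. Shifts this small can matter about twofold, but the evidence is too limited for a general factor. She should compare profiles at several matched distances.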